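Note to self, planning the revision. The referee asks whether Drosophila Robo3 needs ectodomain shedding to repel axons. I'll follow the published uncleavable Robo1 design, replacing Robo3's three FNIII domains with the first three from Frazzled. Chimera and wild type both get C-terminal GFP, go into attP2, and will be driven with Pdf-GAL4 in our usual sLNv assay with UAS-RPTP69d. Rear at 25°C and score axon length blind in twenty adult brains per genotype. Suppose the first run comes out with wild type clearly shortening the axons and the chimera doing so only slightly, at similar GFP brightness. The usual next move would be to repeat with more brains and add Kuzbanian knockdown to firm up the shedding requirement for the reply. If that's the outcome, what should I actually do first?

A weak chimera would fit a shedding requirement, but we need to see what else could produce it. Both transgenes sit in attP2 under the same driver and are similarly bright, so a large expression difference is unlikely. Both carry GFP, and wild type works, so the tag is not to blame. A clear difference in twenty blindly scored brains also makes sample size a minor worry.

The swap itself is harder to dismiss. We have replaced a large part of the ectodomain, which could affect folding and export as well as cleavage. Our GFP shines whether the receptor is on the plasma membrane or inside the cell, so a chimera that never reaches the surface could be just as bright and barely shorten axons. RPTP69d is present in both genotypes, but it need not handle both receptors equally. And a design that works in Robo1 does not establish that our chimera traffics normally, or even that Robo3 is shed.

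Would Kuzbanian knockdown settle this? It has other substrates, including Notch, so suppression of the wild type phenotype could be indirect and would leave the chimera unexplained. More brains would only measure the same ambiguous difference more precisely. I am confident that this outcome alone would not support the claim, although poor delivery remains only a risk.

So we first compare surface delivery. We express the existing constructs with GAL4 and RPTP69d in S2 cells, biotinylate the surface, and blot surface and total fractions for GFP, with a cytosolic protein to reveal leaky cells. On the same blots, we look for a C-terminal cleavage fragment that wild type produces and the chimera lacks. Cultured cells are a proxy for sLNvs, but comparable delivery with reduced cleavage would justify the knockdown, whereas a failure of either would send us back to redesign the construct.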